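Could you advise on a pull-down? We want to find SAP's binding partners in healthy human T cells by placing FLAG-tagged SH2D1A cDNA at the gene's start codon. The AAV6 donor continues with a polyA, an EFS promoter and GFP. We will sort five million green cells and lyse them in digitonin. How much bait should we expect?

Possibly almost none. Your estimate would rest on a signal that can be produced without the thing you need, and such signals inflate yields. Antiviral influenza particles offer a comparison: some batches count normally but suppress virus poorly, probably because particles lacking the active genome segment still get counted.

Your sorter likewise counts cells carrying the donor, whether or not the native promoter drives the tagged cDNA. An empty pull-down could then be mistaken for weak interactions.

At SH2D1A, a downstream EFS-GFP cassette can leave about half the cells green with essentially no protein from the cDNA, even across a polyA. Promoter interference is the suspected reason, though the evidence is thin. Remove EFS and the intervening polyA, delete the cDNA's stop codon, and join it to GFP through P2A. With untagged SAP, this gives normal expression that GFP tracks. Before scaling up, stain for FLAG, since native SAP would conceal failure, and confirm that about as many cells are tagged as are green.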